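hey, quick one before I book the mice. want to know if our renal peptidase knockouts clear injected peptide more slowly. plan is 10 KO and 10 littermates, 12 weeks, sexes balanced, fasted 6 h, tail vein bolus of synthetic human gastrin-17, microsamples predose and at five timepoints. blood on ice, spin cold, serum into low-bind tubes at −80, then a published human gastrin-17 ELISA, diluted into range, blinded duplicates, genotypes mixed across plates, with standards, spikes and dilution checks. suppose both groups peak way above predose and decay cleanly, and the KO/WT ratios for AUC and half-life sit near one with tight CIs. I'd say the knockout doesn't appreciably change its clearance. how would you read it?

The main question is whether anything could make two different clearance rates look alike. Endogenous gastrin is an unlikely culprit, since the mice are fasted and the peaks sit far above predose. Assay saturation and serum interference are covered by your dilution checks and spikes. Some peptide could be lost during clotting, but cold handling limits that, and a similar proportional loss in both groups would leave the ratios intact.

What the ELISA recognises matters more. A peptidase removes intact gastrin-17 with a single cut, but an antibody against one end may still bind the resulting fragment. Many gastrin immunoassays recognise the amidated C-terminus, which shorter products retain. Wild types could therefore carry a mixture of intact peptide and fragments while knockouts carry mostly intact peptide, with total signal falling at much the same rate. Clean curves and tight intervals wouldn't reveal this, nor would spiking with intact peptide. Fragments made at the tubular brush border may never return to blood, which lessens the risk, but that protection is lost if your enzyme also meets circulating peptide.

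Filtration or other peptidases might also dominate removal and leave your enzyme little influence. That would explain a true null without undermining it, since your claim concerns clearance from blood at this dose, rather than whether the enzyme can cleave gastrin.

Before booking, I'd check one thing: that the assay distinguishes intact gastrin-17 from its likely cleavage products. A sandwich ELISA requiring both ends, or existing fragment cross-reactivity data, would settle it, and I'd then be fairly confident in your reading and go ahead unchanged. If it recognises only one end, measure the intact peptide with a two-site assay or LC-MS instead, because unchanged clearance of gastrin immunoreactivity could hide a real knockout effect.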